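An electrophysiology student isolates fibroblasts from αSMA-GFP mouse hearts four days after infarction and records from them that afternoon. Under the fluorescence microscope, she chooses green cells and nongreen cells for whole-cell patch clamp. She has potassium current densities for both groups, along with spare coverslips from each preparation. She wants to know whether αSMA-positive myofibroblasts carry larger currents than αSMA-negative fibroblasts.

The usual approach treats nongreen cells as αSMA-negative, but this early, most αSMA-positive cells are also nongreen.

Question 1. How does that affect her recordings?

Answer. Her green cells are mostly genuine, but she should expect GFP to miss about four fifths of myofibroblasts, probably through reporter lag. Picking cells by eye mixes them into the comparator just as a sorter would, shrinking any real difference.

Question 2. How can she check?

Answer. She should co-stain spare coverslips for GFP and αSMA and count agreement among fibroblasts in both directions. The crucial number is the share of αSMA-positive cells that are green. Evidence for the shortfall is limited to one line in infarcted hearts, so her own counts should decide.

Question 3. What should she change if agreement is poor?

Answer. She can record at a later time, such as day 10, after confirming agreement above 90% both ways and under 10% αSMA-positive cells among nongreen fibroblasts. That examines later biology. Keeping day 4 requires classifying each recorded cell by subsequent αSMA staining, or reporting reporter-positive cells versus a mixed population.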